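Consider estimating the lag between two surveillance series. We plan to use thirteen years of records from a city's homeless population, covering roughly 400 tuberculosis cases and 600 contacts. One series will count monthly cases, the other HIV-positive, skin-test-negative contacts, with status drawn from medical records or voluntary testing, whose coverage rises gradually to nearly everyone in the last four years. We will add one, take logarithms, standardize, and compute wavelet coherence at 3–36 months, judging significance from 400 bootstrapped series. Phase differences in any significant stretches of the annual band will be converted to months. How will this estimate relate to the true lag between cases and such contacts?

My first thought is that contacts with unknown HIV status are missing, so improving coverage will put an artificial rise into their series. But a gradual rise multiplies the counts by a factor that changes little within any year. That alters the trend and the amplitude of an annual cycle while barely moving its peaks. To shift the phase by a month, or 30 degrees, ascertainment would need a substantial seasonal pattern or abrupt changes, and neither is described. Nor would a smooth trend in one series readily create annual coherence with the other.

I also wonder about sparse counts. Over 156 months there are about 2.6 cases and 3.8 contacts monthly, and the HIV-positive, skin-test-negative subset probably averages below one. Adding one, taking logarithms and standardizing introduce no delay, but they cannot remove that counting noise. With a few dozen such contacts in a stretch and clear seasonality, I would roughly expect an uncertainty of one or two months. A brief significant patch could arise by chance, so I would trust stretches that hold a steady phase over several cycles, away from the ends of the record. This limits precision without pushing the lag in a particular direction.

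Where there is sustained annual coherence, I therefore expect the estimate to approximate the true lag, without appreciable bias from rising coverage. Poor early coverage mainly makes coherence harder to detect in those years. I would convert phase at one month per 30 degrees and report an interval, remembering that annual phase identifies the lag only to within whole years.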